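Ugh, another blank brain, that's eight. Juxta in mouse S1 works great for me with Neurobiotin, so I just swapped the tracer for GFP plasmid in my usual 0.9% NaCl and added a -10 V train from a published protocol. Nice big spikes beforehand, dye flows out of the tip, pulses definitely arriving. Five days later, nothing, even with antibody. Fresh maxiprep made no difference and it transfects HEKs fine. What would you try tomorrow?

My best bet is the saline. It's fine for Neurobiotin, but plasmid electroporation in mouse cortex can fail with saline or ACSF despite good spikes. Sodium entering the permeabilised cell may harm it, though that's unproven. Tomorrow, use internal solution: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Add plasmid and dye, then filter.

Next I'd check contact, since big spikes can be recorded across a gap that shunts the pulse. Advance in 1 to 2 µm steps until resistance rises 8 to 10%, release pressure and confirm spikes before pulsing.

Then consider dose, since the same voltage behaves differently through a fine juxta tip. Start with roughly 10 MΩ, 100 ng/µl DNA and 0.5 ms pulses at 50 Hz for 1 s. If cells go permanently silent, press less and drop to -6 to -8 V.

Also check the promoter tonight. CMV can be brilliant in HEKs and poor in cortical neurons, so use CAG if you have it.

Test the new solution in two or three mice, with about twelve mapped sites each and your usual five days. Expect only a couple of cells per brain. If they're blank, add 100 µM Alexa 594 hydrazide, which is negatively charged like DNA, note whether spiking recovers, and perfuse within an hour. No filled cells means poor contact or too little dose, while beaded ones mean damage.

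If fills look good but GFP still fails, try 1 ms pulses, then troubleshoot under visual guidance in cultured slices.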